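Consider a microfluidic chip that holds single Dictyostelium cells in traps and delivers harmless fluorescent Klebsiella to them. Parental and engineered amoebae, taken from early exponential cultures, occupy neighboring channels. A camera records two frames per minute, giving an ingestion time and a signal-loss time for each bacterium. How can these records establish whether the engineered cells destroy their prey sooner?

Let control destruction take T minutes. Shortening it by a fraction f saves 2fT frames. Sparse cultures have T near 4, so a one-quarter reduction saves two frames, easily obscured by scoring uncertainty. At T near 17, it would save about eight.

Therefore, increase T before loading the chip. Growth to 2–5 × 10⁶ cells/mL can do this, although the effect is empirical and needs checking in your strain. Using parental cells alone, find the lowest density yielding a 15–20 minute median with intact motility and ingestion. Load both lines from that density, and restrict conclusions to it.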